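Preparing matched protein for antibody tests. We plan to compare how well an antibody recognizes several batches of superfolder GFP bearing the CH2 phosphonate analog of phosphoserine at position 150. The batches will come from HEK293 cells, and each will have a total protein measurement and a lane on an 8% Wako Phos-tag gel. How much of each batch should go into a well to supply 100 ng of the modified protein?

Each lane reflects a mixture, because some GFP molecules receive the analog and others receive a different residue. On this gel, the analog form falls far behind both serine and phosphoserine GFP, separating before they part from each other. Looking for it between them, as its pKa suggests, would give the wrong correction.

1. Include serine, phosphoserine and analog GFP standards made in E. coli, so that bands are assigned by comparison.
2. Begin with 25 mA for 100–120 minutes. Stop once the analog standard is clear, leaving the other two together, because their separation does not enter the calculation.
3. Measure the high band matching the analog standard and the band beneath it. Calculate f = upper / (upper + lower), which is the modified share of the GFP.
4. Confirm the residue by tandem mass spectrometry, since position alone does not identify it.
5. Divide 100 ng by f to allow for unmodified protein. If f were 0.40, a well would need 250 ng of total GFP. Dispense each batch according to its own fraction.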